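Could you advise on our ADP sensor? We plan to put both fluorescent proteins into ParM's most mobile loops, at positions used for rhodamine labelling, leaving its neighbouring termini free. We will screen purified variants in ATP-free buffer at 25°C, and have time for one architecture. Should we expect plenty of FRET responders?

Competition from ATP would be most people's worry, but your buffer has none.

I would focus on loading a mechanism with large attachments, which can stop it working. A fluorescent tag joined directly to a light-driven ion pump can silence its current, making a good pump seem dead. Your insertions may similarly hinder ParM's folding or closure, so expect few responders despite all that movement. Sites that take rhodamine need not take whole proteins.

Adjacent termini can yield more sensors, probably by reorienting the fluorophores, although that comparison rests on one pair of insertion sites. Spend your screen on donor–linker–intact ParM–linker–acceptor. Combine five native or circularly permuted donors with five such acceptors, without preselecting pairs. Take full spectra with and without ADP, and keep clones whose peaks reproducibly move oppositely, whether FRET rises or falls.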